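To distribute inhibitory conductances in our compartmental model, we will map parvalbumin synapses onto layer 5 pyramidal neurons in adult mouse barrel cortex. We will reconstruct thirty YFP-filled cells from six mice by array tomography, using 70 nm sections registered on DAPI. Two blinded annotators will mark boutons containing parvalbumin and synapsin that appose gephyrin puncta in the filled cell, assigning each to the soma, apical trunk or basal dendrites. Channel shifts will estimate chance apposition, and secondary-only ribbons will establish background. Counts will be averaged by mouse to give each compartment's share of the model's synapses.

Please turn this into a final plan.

The controls guard well against counting false synapses, which leaves the question of which real ones the rule rejects. Losses cancel in a share only when they are proportionally equal, and nothing here establishes that somatic and dendritic synapses carry similar amounts of gephyrin. Logic cannot say which would suffer. It took direct observation of cortical synapses to learn that somatic parvalbumin contacts lack detectable gephyrin perhaps two or three times as often as dendritic ones. The evidence is too slight to supply a correction factor, but your model could receive too little somatic inhibition.

Keep the thirty cells, blinded annotation and controls, and define a synapse as a parvalbumin and synapsin bouton facing GABA-A receptor α1 on the cell's surface. Note gephyrin afterwards, to see what it would have excluded in each compartment. Check the receptor's own coverage on a small subset identified by electron microscopy, and divide each compartment's chance-corrected count by its detection rate. Scale for unsampled membrane, then calculate shares by mouse.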